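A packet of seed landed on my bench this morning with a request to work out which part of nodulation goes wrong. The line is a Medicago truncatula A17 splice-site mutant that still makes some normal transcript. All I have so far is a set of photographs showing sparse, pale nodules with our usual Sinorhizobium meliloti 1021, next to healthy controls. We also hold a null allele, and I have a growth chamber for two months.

The choice of bacteria will matter most. A17 does less well with 1021 than with S. medicae WSM419, and an inferior partner can make a leaky mutant appear to fail early, masking what the gene does afterward. Neither healthy controls nor extra replicates with 1021 would warn me.

First, I'll inoculate the splice mutant, A17 and the null side by side with each strain at the same density. If I didn't already know a highly compatible strain, I'd choose one by wild-type shoot dry weight on low nitrogen. The null will probably care less about its partner and may not nodulate with either.

Second, around day 3, I'll score root hair curling and infection threads using GUS-marked bacteria. Threads can be faulty even if primordia arrive on time.

Third, I'll keep separate counts of primordia, white nodules and pink nodules near days 4, 10 and 18, moving the dates to suit A17's pace. I'll compare mutant with A17 for each strain and test the genotype-by-strain interaction. This is the comparison my answer rests on.

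Fourth, at about three weeks, I'll measure acetylene reduction as nanomoles of ethylene per milligram of nodule per hour. The proportion of pink nodules goes beside it, since a handful may fix well while the rest stay white.

Fifth, at about four weeks, I'll section pink WSM419 nodules and look for too few uninfected cells, disordered symbiosomes and excess starch. Fixation doesn't rule these out.

Sixth, I'll dry and weigh shoots from a reserved set at about eight weeks.

Defects present with both strains belong to the allele within these conditions, and those that vary will be reported as strain-dependent. The evidence for this partner effect is narrow and its mechanism unknown, so my own comparison must show its size here. If I can't obtain WSM419, I'll name 1021 in the conclusion, note its poor compatibility and leave the general stage unassigned.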